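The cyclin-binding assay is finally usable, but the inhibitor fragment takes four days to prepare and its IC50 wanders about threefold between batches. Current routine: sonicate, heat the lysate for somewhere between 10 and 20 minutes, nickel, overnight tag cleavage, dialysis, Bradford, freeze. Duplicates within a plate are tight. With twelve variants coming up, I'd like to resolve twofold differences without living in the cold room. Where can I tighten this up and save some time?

I'd replace the Bradford first, since it responds poorly to many disordered fragments and any concentration error goes straight into the IC50. Use A280, or A205 in a transparent buffer if aromatics are scarce. Remeasure your old batches and see whether their IC50s converge.

Next, compare heated and unheated wild type from one lysate. Many such inhibitors tolerate boiling, but if yours binds through two separated motifs, heat may disrupt local structure that positions them. If heating raises the IC50, lyse cold with lysozyme and drop the heat. Otherwise, fix it at 10 minutes at 95 °C in equal volumes, then ice and spin. Check each variant by intact mass for clipping.

To save time, use parallel nickel spin columns, replace dialysis with desalting and, if heat is harmless, try heating the resuspended cells without sonication. Skip cleavage if tagged and cleaved wild type give the same IC50. That should take one day from pellets.

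Freeze single-use aliquots, run one wild-type reference on every plate, and compare IC50 ratios from two or three independent preps per variant.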